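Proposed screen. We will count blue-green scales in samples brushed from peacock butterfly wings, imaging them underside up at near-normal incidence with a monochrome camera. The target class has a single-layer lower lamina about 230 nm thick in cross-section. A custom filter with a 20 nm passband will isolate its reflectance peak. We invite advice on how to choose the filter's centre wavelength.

The tempting route is to calculate the wavelength from the thickness, but that would fix narrowly tuned hardware on an untested prediction. An approximation that describes a broad trend well may still miss by more than the tolerance of the equipment built around it. At index 1.56, your lamina gives an ideal peak near 480 nm, whereas the real one may lie at 520–560 nm. The filter would then sample the flank, and could favour thinner laminae over those you mean to count.

This is because measured peaks and troughs of such laminae can be 40–80 nm redder than section-based calculations, as if 20–25 nm had been added to the film. The offset is unexplained, and correcting for tilt or coating doesn't remove it. Agreement among labs is uneven, so I wouldn't order from the adjusted figure either.

Please budget for paired underside spectra and sections, covering the target class and some thinner and thicker scales, using your screening optics. Fit the wavelength offset, check it against scales kept aside, and order the filter at the calibrated peak.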